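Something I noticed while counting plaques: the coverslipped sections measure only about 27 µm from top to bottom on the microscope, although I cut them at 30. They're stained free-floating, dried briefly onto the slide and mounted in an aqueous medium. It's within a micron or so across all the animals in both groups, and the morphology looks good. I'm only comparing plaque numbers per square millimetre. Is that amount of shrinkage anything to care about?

No, that's nothing to worry about. Going from 30 to 27 µm is a 10% loss, which is modest for mounted sections. Dehydrated and cleared ones often lose half their thickness or more.

Flattening brings the plaques closer together vertically but doesn't change how many lie under each square millimetre. Shrinkage in area could change that, but sections stuck to glass mostly lose height, and yours behave alike in both groups.

Carry on counting without a correction, keeping the drying time and your focusing routine consistent. In the methods, report that sections were cut at 30 µm and measured about 27 µm after mounting.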